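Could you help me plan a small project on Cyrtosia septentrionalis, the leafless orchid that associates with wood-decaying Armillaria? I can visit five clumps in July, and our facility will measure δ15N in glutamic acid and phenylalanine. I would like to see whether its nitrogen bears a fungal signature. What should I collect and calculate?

At every clump, take fungus-free stalk tissue and several autotrophs within one 2 × 2 m square. Work out orchid δ15N minus the square's autotroph mean, keeping the two amino acids apart. Expect something like 10‰ for each. The customary trophic position formula sets these rises against each other, so your orchid would appear self-feeding.

Whether such enrichment comes from intact fungal amino acids or another heavy nitrogen supply is an open question. Present both differences, and describe them as fitting fungal nutrition if each clearly surpasses the variation among your references.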